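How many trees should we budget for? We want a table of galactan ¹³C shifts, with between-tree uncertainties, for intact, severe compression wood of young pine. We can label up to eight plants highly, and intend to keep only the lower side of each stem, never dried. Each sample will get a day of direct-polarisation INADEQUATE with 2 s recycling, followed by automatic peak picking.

Before choosing a number, ask whether one sample can deliver the values that you mean to average. Your measurement relies on the target moving enough to give narrow signals. How much a molecule moves is set by what surrounds it, and if every specimen restrains it, every replicate will have the same gaps.

That reliance is reasonable for galactan in primary walls. Compression wood, though, can hold under half the water of normal wood without ever being dried, and its galactan is less mobile and more disordered. You'll get broad backbone C3 and C4 signals and partly resolved terminal C4 and C5. Elsewhere, the software may pick overlapping cellulose, giving reassuringly small errors on the wrong polymer.

Budget two spectra per tree, and keep the upper side of each stem as a galactan-poor reference. On both sides, run cross-polarisation proton-driven spin diffusion with 1 ms ramped contact, 30 ms mixing and a 2 s delay, and process identically. Calculate compression slice − k × opposite slice at 78.5 ppm for backbone C4 and at 69.5 ppm for terminal C4. Choose k initially to match cellulose at 89 ppm, and tabulate only positions that withstand changing it. I'd begin with three such pairs, and let their scatter decide whether you need the remaining plants.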